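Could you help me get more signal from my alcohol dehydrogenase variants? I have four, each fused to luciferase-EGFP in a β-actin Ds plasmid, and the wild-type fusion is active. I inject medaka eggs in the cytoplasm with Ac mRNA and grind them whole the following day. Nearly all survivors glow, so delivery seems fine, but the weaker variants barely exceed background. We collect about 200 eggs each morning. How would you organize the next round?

I would make two changes together: switch to the ef1αA promoter and inject into the yolk. That pairing should give roughly three and a half times your present activity. Changing only the promoter is unlikely to help, since the two perform alike in cytoplasm, and moving your β-actin plasmid to the yolk would probably lower the signal.

Cytoplasmic delivery is customary because little passes from yolk to embryo in medaka. You grind the entire egg, so enzyme produced outside the embryo is useful too.

1. Move each fusion into an ef1αA Ds plasmid.
2. Prepare 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA. Doubling the DNA costs eggs without adding expression.
3. Settle one-cell eggs into wells in any orientation, and place 2–4 nL inside the yolk.
4. Allow about a quarter more eggs per variant than before, because around a third will die. Spread the work over several mornings, including wild type each time.
5. Hold the eggs at 28°C and collect them at one day, before activity declines. Almost every survivor should glow, chiefly in the yolk.
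6. Grind 40 fluorescent eggs, yolk and all, in 50 µL of buffer as a starting ratio. Spin out the debris and assay the supernatant, treating uninjected eggs identically.
7. For each variant, subtract the uninjected background and divide by luciferase activity from the same lysate. This keeps expression differences from looking like catalytic differences.

The expected gain has limited support across proteins and strains, so reclone wild type first and try both promoters at both sites. With your egg supply, choose by activity per positive egg × survival fraction × positive fraction. The proportion that glows will be high everywhere and cannot pick the winner by itself. If you later want stable lines, return to the cytoplasm.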